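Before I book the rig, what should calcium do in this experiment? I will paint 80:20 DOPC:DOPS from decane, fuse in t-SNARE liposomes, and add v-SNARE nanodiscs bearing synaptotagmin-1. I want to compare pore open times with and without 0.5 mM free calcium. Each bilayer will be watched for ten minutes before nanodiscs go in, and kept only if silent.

Leaks mistaken for pores are the standard worry, but your silent baseline screens out leaky membranes. Your plan does send an essential ingredient through a solvent, which can shortchange the final sample if that ingredient won't dissolve. Saturated DPPS suffers this way in decane. It has to be dried over the aperture from water along with the t-SNARE liposomes, with decane brushed on after rehydration and unplugging.

Both of your lipids, however, have unsaturated oleoyl chains and dissolve readily in decane. You also aren't using DOPS to represent a saturated lipid, so conventional painting suits the question. Paint as planned, confirm thinning by capacitance, and introduce the t-SNAREs as usual. Expect calcium to enlarge the pores and lengthen their openings greatly, perhaps a hundredfold or more, and record long enough to capture those openings whole.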